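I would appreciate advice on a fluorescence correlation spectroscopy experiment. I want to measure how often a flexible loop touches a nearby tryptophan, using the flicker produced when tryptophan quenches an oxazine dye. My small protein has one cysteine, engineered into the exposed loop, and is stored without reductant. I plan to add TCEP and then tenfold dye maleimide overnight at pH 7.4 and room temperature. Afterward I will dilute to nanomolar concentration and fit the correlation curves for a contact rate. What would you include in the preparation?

What catches my eye is the overnight reaction on an exposed cysteine whose reduction you have not checked. Your rate describes the loop only if the dye is on the loop. Exposed cysteines can form disulfide dimers, and the one in cytochrome b5 T70C survives TCEP treatment, a failure that may stem from the conditions used. Your incubation also lets maleimide react with lysines and the amino terminus, free thiol or not. You could obtain bright molecules and respectable curves that describe the wrong contacts.

Here is what I would do.

1. Keep some untreated stock, and reduce the remainder with 10 mM DTT for 30 minutes at room temperature. This matters most. It works on the b5 dimer, and the gel below will tell you whether it works on yours.
2. Desalt thoroughly, because residual DTT reacts with the maleimide. Take a gel sample.
3. Without delay, add a fivefold molar excess of dye. Allow two hours at room temperature, then remove all free dye. Put a cysteine-free version through the same procedure and check that it acquires almost no label.
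4. During labeling, run the untreated and desalted samples on a nonreducing gel. Continue only if the desalted protein is essentially all monomer. Image the labeled product as well, and be suspicious of fluorescence at twice the expected mass.
5. If little dye is incorporated, go back to reduction and DTT removal. Do not compensate with more dye or a longer reaction.
6. Digest with trypsin and collect tandem mass spectra, allowing your dye's adduct and its hydrolyzed form on cysteine, lysine and the amino terminus. Even exactly one dye per molecule could represent a mixture of sites.

TCEP is an option for later batches if a gel shows complete reduction with it. For this one, use DTT, and book the microscope once the dye maps only to the loop cysteine.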